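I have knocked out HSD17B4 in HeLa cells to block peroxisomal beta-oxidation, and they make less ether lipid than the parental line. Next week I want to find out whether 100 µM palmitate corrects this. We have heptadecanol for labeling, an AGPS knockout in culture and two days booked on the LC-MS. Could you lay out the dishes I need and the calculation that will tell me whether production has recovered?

Base your verdict on ether PE, and keep ether PC in a separate panel. In this kind of mutant, palmitate can return PE labeling nearly to normal without moving PC. In wild type, it lowers ether PC labeling markedly and PE only slightly. PC alone would therefore hide a rescue. Adding the classes would shrink the mutant's fold recovery while also lowering the reference it has to reach.

1. Plate replicate dishes of each line for four treatments: vehicles only, palmitate, heptadecanol, and both. Use 40 µM heptadecanol for 24 hours, and match the vehicles throughout.
2. Measure protein, and extract the lipids with known amounts of PE(14:0/14:0) and PC(14:0/14:0).
3. Integrate PE(O-39:7) as your primary marker and PC(O-37:4) as your secondary one. Use a pilot time course to confirm that both are abundant and accumulate. If either fails, choose another from O-37:4, O-37:5, O-39:6 and O-39:7 in that class. Ignore odd-chain diacyl lipids, whose formation needs no peroxisomes.
4. Calculate abundance as (marker area / area of the same-class standard) × standard amount / mg protein. Use arbitrary units, since species differ in response.
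5. Obtain synthesis by subtracting the abundance in matching dishes without heptadecanol.
6. Ask whether palmitate raises the knockout's own PE value. Then place that value beside both untreated and supplemented parental cells to judge how complete the recovery is.
7. Verify that other labeled ether PE species agree and that the AGPS knockout makes almost none. If palmitoyl diacyl PC climbs as other PC species drop, suspect altered PC composition before concluding that the pathway is inhibited.

The reason the classes diverge is unsettled, and the evidence is limited to one dose and time in HeLa, so inspect both in your line. Your result will describe net incorporation and will say nothing about the cells' own fatty alcohol supply.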